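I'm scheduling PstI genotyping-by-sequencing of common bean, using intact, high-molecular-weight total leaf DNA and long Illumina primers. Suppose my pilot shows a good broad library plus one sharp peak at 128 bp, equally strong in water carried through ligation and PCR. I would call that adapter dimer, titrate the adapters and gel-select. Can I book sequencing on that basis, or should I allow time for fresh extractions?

Best answer: Most people would ask about degradation on seeing short material, but your DNA is intact.

A subtler concern is identifying a peak by where it runs, since an unexpected product can pass for a familiar one of similar length. Total bean DNA can give a dimer mimic near 90 bp, probably from primers annealing partially to mitochondrial DNA. That one calls for organelle depletion with Triton X-100 and annealing at 72°C.

However, it needs plant template, and your peak would be just as strong with none. That places its source in the reagents, and 128 bp fits amplified adapter dimer. Fresh extractions would gain you nothing.

If the pilot looks as you describe, book the run. Keep your DNA and cycling conditions, allow time for the adapter titration, and gel-select the pool at about 200 to 500 bp.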